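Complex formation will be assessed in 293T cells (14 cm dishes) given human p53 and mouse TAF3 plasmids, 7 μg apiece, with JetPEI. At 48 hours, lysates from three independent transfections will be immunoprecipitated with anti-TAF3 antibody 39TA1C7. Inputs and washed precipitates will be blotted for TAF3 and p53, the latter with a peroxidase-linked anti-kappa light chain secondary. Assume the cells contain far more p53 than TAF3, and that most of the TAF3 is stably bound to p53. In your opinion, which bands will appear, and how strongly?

With p53 so abundant, some could stick to the beads or antibody independently of TAF3. As a rough illustration, at a 50-fold excess, 0.1% carryover would contribute only about a tenth of the specific signal if half the TAF3 were recovered. Background would need to approach 1% to rival it, which is unlikely after good washing. A p53-only transfection precipitated with the same antibody would measure this, but under your assumptions the complex is real.

Precipitates also contain antibody that inputs lack. Its heavy chain, near 50 kDa, could masquerade as p53, but your light-chain-specific secondary largely removes that problem.

I expect both proteins in the inputs, with p53 strong and TAF3 probably weaker, although intensities from different antibodies are not directly comparable. All three precipitates should show enriched TAF3, above 100 kDa, and a clear p53 band near 53 kDa. That band will represent only a small fraction of total p53, because TAF3 is limiting and most p53 stays in the supernatant. It may look weaker than the input, depending on the proportions loaded, even though most TAF3 is bound. Expect an additional band near 25 kDa in the precipitates if the secondary recognises the precipitating antibody's light chain.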